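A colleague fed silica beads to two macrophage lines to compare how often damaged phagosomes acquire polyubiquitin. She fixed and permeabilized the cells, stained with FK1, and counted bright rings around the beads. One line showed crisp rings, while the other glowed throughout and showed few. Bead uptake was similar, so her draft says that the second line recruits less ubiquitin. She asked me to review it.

A ring is countable only when it outshines nearby cytosol, which FK1 also stains. Intact cells usually suffice: roughly 55–80% of wild-type Legionella vacuoles score positive in mouse bone marrow-derived macrophages and U937 cells. Masking is disputed in U937, unconfirmed in Drosophila Kc167, and untested for beads, so she must check her own lines. She should first compare wild-type and translocation-defective dotA controls in intact cells. If the glow hides wild-type rings, she should withhold her conclusion, gently break both lines, and stain phagosomes from the postnuclear supernatants, with undamaged phagosomes setting the threshold.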